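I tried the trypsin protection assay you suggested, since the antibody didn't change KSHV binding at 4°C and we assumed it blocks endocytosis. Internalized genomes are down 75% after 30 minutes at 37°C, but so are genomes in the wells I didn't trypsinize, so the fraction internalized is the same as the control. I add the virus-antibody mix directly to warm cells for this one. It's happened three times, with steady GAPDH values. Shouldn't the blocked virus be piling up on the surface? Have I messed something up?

I doubt you've messed up. The antibody is probably reducing stable attachment at 37°C, and unchanged cold binding wasn't enough for us to assume an endocytosis block. Virus would pile up only if it stayed attached, and the loss in total genomes accounts for your whole 75% drop. The possible reasons are these:

- Cold binding may mostly reflect tethering to heparan sulfate, missing a firmer receptor interaction that the antibody blocks. Virus then fails to stick or falls off in the warm.
- Your two protocols may differ in premixing, dose or time.
- Less likely, internalized virus is degraded faster, or the premix aggregates virus or loses it on the tube. Measure genomes in the mix you actually add, before and after a brief spin, and try a Fab if they pellet.

To confirm that temperature matters, split one premix between 4°C and 37°C, with isotype controls, and measure total genomes without trypsin at 5, 15 and 30 minutes. An early deficit only in the warm supports impaired stable attachment, while one that develops later could be release or degradation.

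To look for release or an additional entry block, bind virus alone for an hour at 4°C, wash, add antibody or isotype for 30 minutes in the cold, then warm. Collect supernatants and cells, with and without trypsin, at 0, 10, 30 and 60 minutes.

Normal uptake would point to an effect on attachment or the premix, provided the antibody can reach bound virus. Extra genomes in the supernatant would mean release, while retained, trypsin-sensitive genomes would mean an entry block. Check that trypsin removes about 90% at time zero, since poor stripping could hide a difference. If infection falls much more than 75%, score fusion separately, because trypsin protection also counts virus stuck in endosomes.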